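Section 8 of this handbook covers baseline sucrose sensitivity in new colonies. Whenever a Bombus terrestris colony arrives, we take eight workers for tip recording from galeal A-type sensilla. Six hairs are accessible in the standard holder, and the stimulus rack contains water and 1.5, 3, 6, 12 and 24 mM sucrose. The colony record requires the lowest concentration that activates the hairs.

Pooling all six hairs and subtracting water can make a colony look less sensitive than it is.

1. Check all six positions with water first, because evidence for their differences is still sparse.
2. Record sucrose responses from hairs 1–3, nearest the tip, in every worker. Hairs 4–6 give more water spikes, which cannot be sorted from sugar spikes.
3. Compare sucrose with water using only hairs 1–3. Solutes suppress water firing, so neither subtraction nor an additive position term makes the other hairs usable.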